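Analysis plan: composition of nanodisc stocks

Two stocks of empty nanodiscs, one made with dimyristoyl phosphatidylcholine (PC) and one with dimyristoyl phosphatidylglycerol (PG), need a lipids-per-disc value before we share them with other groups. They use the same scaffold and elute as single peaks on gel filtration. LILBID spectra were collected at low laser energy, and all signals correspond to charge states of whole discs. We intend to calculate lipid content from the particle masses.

Subtract the mass of two scaffolds from each disc's charge-corrected centroid mass, then divide by the mass of one lipid. Report the result as approximate, since residual solvent and salt add mass.

Lipid identity would complicate this if the laser had split the discs. Released scaffolds keep only part of their lipid, with short saturated PG retained less than PC despite its charge and hydrogen bonding. These spectra contain whole particles, so that uneven loss is not at issue, and the ordinary subtraction serves for both stocks.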